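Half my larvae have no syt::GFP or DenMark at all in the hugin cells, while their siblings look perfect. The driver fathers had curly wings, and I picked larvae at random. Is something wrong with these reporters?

Your reporters are almost certainly fine. Curly wings mean the fathers carry CyO, presumably opposite the driver, so half their offspring inherit the balancer instead of GAL4 and express neither reporter. Curly can't be scored in larvae, so random picking gives just the split you saw.

The positive larvae are good to use. For the next cross, you have three options:

- Use straight-winged males from the driver stock, if there are any, since they should be homozygous.
- Rebalance over a fluorescent or Tubby-marked CyO and pick larvae without that marker.
- Keep the cross as it is and dissect twice as many.

Use one of the first two for silencing or RNAi experiments, where there may be no fluorescence to tell you which larvae carry the driver.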